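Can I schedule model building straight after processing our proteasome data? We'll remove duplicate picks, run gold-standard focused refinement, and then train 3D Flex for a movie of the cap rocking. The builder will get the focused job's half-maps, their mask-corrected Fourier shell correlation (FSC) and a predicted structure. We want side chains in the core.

Most people would ask about one particle landing in both halves, but removing duplicates covers that.

I looked instead at whether your validation shares an assumption with what it validates, since it would then miss that assumption's errors. A network trained on summed dye signals, for instance, can pass tests on more such sums and still misjudge real mixtures. With 3D Flex, one deformation model builds both half-maps and probably can correlate their noise, which may show only in the unmasked FSC. Such a map is then kept for coarse fitting of mobile regions.

That requires the deformation model to touch your half-maps. Yours are finished before it is trained, and it supplies only a movie. Book the builder, and refine against the focused map to its local resolution as usual.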